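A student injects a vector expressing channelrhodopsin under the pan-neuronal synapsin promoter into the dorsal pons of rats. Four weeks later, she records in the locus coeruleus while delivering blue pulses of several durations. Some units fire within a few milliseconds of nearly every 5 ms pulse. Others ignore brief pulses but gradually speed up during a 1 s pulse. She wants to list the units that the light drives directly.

A late response to light can arise either from a small photocurrent charging the recorded cell or from synaptic excitation by other illuminated cells. A rate increase identifies opsin expression only when the second route is unlikely.

**Question 1. When do strict timing rules needlessly discard locus coeruleus units?**

They do so when the opsin is confined to noradrenergic neurons, especially after weak retrograde labelling. Those neurons appear to inhibit their untransduced neighbours, so consistent excitation during long pulses can count as a tag. Insisting on locking may then sacrifice a third to a half of responsive units. That estimate is tentative and laboratories report mixed results, so anyone relying on it should check their own preparation with histology and collision tests.

**Question 2. Which detail decides the present case?**

The synapsin promoter decides it. It also drives expression in non-noradrenergic neurons, including excitatory cells around the nucleus. A unit that accelerates gradually could have no opsin at all and simply receive their input. The student should therefore use conventional timing criteria.

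**Question 3. How should she build her list?**

She should first confirm isolation and record baseline firing and spontaneous waveforms. Next, she should deliver repeated 5 ms pulses, allowing recovery between them, and calculate first-spike latency, jitter and spike probability for every unit.

Her limits should be piloted and then fixed. Reasonable starting values are a latency below 10 ms, jitter below about 2 ms and a spike on most trials, well above the probability in matched baseline windows. Evoked and spontaneous waveforms must also match.

Units that pass go on the list. Those excited only by long pulses stay off it, although some may express weakly. Finally, she should map expression histologically and test for light artefacts in opsin-free animals. With this promoter, even a direct response does not establish that a unit is noradrenergic.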